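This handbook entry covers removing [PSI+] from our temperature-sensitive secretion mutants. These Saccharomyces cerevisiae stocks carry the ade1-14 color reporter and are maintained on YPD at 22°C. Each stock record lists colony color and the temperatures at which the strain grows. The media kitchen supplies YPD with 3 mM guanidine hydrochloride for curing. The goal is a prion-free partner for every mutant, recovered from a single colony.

1. Use 30°C if tolerated, or otherwise the warmest suitable incubator. The kitchen's dose is nearly harmless at 30°C but can prevent even wild-type colonies around 22°C.
2. At your chosen temperature, spot serial dilutions of mutant and wild type on 0, 0.5, 1, 2 and 3 mM guanidine. Streaks can conceal inhibition, and the limited, qualitative evidence establishes no safe temperature cutoff.
3. Grow wild type on the same batch at 30°C, because normal growth there argues against faulty plates.
4. Photograph at matched times and keep incubating, to separate delay from failure. Do not record poor growth as Hsp104 dependence, since guanidine has other effects.
5. Passage through single colonies at the highest dose that reliably produces them. Arrested cells are not being cured.
6. Score red colonies on drug-free YPD against an untreated lineage, because reduced doses may inhibit Hsp104 incompletely.
7. If no dose permits both growth and curing, transiently express dominant-negative Hsp104, which removes the prion without the drug.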